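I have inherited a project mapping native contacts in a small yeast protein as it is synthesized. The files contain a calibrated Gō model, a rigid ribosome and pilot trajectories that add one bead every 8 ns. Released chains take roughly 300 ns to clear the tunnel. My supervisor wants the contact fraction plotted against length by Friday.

Escape takes nearly forty times longer than each addition. Beads may therefore be arriving faster than the chain can move outward, packing together and inflating the contact fraction. That ratio is only a warning, and crowding is an inferred explanation, so I need a direct check. I will run 40 independent trajectories each at 8 and 80 ns and compare the means, with error bars, length by length. If 8 ns gives more contacts, I will test 80 against 800. The plot gets the shortest interval that agrees with tenfold slower growth.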